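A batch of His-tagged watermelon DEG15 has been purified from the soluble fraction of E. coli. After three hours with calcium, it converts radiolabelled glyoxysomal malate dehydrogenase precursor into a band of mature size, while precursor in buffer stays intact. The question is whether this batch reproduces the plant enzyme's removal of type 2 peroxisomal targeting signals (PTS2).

A quick yes could certify a general protease as a processing enzyme. To see why, consider how the band arises.

A mature product forms either because an enzyme recognises the presequence or because the junction is easy to cut. The malate dehydrogenase junction is so susceptible that an unrelated protease, or DEG15 in its general protease mode, cuts it correctly. Both explanations therefore predict this band. Both also predict its absence with inactive enzyme, so that control cannot separate them.

It follows that the decision needs substrates for which the predictions differ: thiolase and glyoxysomal citrate synthase precursors. Mix 10 µL of each labelled precursor with 10 µL of fresh enzyme. Incubate at 30°C with 2 mM calcium plus calmodulin, for three hours and overnight. Accept the batch only if both give discrete mature-sized bands missing from buffer and inactive-enzyme lanes.

Soluble bacterial enzyme may fail despite these additives. Since the conditions are not validated, check that plant-derived DEG15 dimer cleaves your substrates, if you can obtain it.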